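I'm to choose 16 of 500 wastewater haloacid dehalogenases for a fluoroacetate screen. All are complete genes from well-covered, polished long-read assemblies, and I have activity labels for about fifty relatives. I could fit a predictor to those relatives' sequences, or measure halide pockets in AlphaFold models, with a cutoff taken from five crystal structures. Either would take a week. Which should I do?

Assembly errors are the standard worry with environmental genes, but these assemblies make them unlikely. What bothers me is reducing a protein to one distance and letting five examples fix the pass mark. With so few, a clean split can be luck, and it takes no account of residues acting from further away. I could throw out good defluorinators for having roomy pockets and never find out.

Pocket compactness in molecular dynamics doesn't sort this family by defluorination. Static models are a different tool, so I can only suspect that they fail too. Measuring all fifty labelled relatives with the cutoff frozen would settle that. The tree is no fallback, as actives and inactives share clades. Since specificity comes partly from outside the active site, especially the C-terminus, I want every position in view.

I'll take the sequence route: a structure-aware alignment with the ends retained, variable columns one-hot encoded, and a 1,000-tree random forest. Its track record is short, so I'll leave out whole clusters, keeping mutants with their parents, and compare it with nearest-homolog guesses. If it predicts well, I'll order thirteen varied high scorers and three lower ones. If neither does, I'll pick sixteen for diversity.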